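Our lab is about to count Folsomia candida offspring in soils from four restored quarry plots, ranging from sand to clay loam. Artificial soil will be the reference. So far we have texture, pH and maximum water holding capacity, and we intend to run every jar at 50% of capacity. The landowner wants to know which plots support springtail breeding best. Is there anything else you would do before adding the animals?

I would equalize matric potential, or your ranking may partly reflect how you watered the jars. Although 40–60% of capacity is suitable for artificial soil, fine soil binds its water tightly and can remain near −1,600 hPa at the top of that range.

Wet the reference to 55% and measure it with a tensiometer. It should read about −40 hPa, also written pF 1.6. Make that reading the goal for every plot.

Start spare jars at 70% of capacity, or 75% for the clay loam, packed as for the test. Add the water without stirring, cover them, wait two days and read the suction. Adjust until they match the reference, then oven-dry a sample to find grams of water per gram of dry soil. Prepare the real jars to that content and keep them within 10% of it. Final settings of roughly 65–80% are to be expected, so record them and carry on.

The target comes from sparse earthworm evidence. Check first that your springtails breed well at it in a clean natural soil.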